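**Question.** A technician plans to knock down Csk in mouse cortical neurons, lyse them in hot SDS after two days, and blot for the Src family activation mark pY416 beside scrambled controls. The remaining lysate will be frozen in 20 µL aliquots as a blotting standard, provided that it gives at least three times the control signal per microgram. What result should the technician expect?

**Model answer.** Lysis blends compartments, and a change restricted to one becomes faint in the blend. Averaging can even erase a change: in fly follicle cells, an enzyme that pulses in one patch looks steady across the cell's base, because losses elsewhere cancel the local gains. Csk knockdown can similarly activate kinase near the plasma membrane with little change overall, probably because internal kinase is unaffected.

That misleads only when the total is used to judge a part. Here the whole lysate is the product, and its signal per microgram is exactly what matters, however active the membrane pool may be.

Expect a small difference, probably well short of threefold. Run the ordinary blot with equal, unsaturated loads, and accept or reject the batch on that reading.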